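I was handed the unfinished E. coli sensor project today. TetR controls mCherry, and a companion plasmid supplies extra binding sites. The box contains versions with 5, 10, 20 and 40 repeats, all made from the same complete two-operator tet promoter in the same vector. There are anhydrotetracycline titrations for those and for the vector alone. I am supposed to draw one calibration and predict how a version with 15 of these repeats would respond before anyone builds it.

An operator count predicts TetR sequestration only among sites in a comparable context. Bare operators with spacers take up the repressor more effectively than operators within promoters, so a mixed collection would need separate calibrations. Everything in this box uses one promoter unit, and so will the proposed construct. I can draw a single curve and interpolate as requested.

First I will confirm the insert lengths by restriction digest. I particularly want to see the longest, since lost repeats would put its point in the wrong place.

Next comes the horizontal axis, which is repeats × operators per repeat × plasmid copy number. If the vector runs at ten copies, the existing strains have 100, 200, 400 and 800 sites per cell, and the new one will have 300. The vector-only strain is my zero, because it includes whatever the backbone does to growth and fluorescence.

Then I will fit each titration with f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is the inducer concentration, αk the leak, k the amplitude, K the half-maximal concentration and n the steepness. Fold induction is (αk + k)/αk. If a response is almost flat, I will leave its K blank, as the fit cannot locate a meaningful midpoint.

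After that I can plot K, leak and fold induction against sites. I expect leak to climb while the other two fall. My prediction is the value of each at 300 sites, between the 10-repeat and 20-repeat strains, with no adjustment for architecture. If ten repeats already meet the need, I will recommend that shorter array.

Should we build the new one, I will keep it in a recA-deficient host, titrate it over the existing range and digest it again after passaging. I will also look at single-cell fluorescence, because soaking up a repressor tends to increase noise.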